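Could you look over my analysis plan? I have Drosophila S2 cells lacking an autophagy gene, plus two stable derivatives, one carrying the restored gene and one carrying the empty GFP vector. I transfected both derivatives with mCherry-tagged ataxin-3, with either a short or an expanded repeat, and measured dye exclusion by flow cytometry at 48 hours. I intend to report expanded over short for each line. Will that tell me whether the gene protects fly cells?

That ratio could miss the protection entirely. Cells with poor protein clearance may die from short ataxin-3, or even mCherry. Your denominator would then fall only in the deficient line, making it look as tolerant as the rescue.

1. Plate each line with reagent but no DNA, mCherry alone, short ataxin-3 and expanded ataxin-3. Use your actual GFP-vector derivative, since its parent may tolerate a tag that it cannot. Add wild-type and parental knockout cells if possible.
2. At 48 hours, measure the viable fraction of mCherry-positive cells. Omit that gate for reagent-only wells, then check that your conclusions hold with identical gates throughout.
3. Inspect the raw reagent-only values for differences between lines.
4. Most importantly, calculate V(construct) / V(reagent only) within each line for all three constructs, where V is the viable fraction.

If mCherry scores near one everywhere, you can divide by it. Otherwise, keep the reagent denominator and show both controls. Control toxicity that disappears on rescue suggests protection against general expression stress. Blaming the expansion still requires a difference between the two repeat lengths.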